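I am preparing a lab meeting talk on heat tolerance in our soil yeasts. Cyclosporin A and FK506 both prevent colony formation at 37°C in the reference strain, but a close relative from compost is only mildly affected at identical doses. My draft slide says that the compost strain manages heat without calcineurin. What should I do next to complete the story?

Delete the calcineurin catalytic subunit in both strains, twice independently, and compare untreated mutants with their parents at 37°C, using 24°C as the baseline. Expect more damage in the compost strain than the drugs caused. Both inhibitors can act incompletely in one strain, even though they use separate partners and stop its relative. If its mutants still form colonies, grow triplicate shaken cultures for up to 96 hours, since their advantage may disappear there. Few data indicate how large these gaps are, so hold the slide's claim until you have measured them.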